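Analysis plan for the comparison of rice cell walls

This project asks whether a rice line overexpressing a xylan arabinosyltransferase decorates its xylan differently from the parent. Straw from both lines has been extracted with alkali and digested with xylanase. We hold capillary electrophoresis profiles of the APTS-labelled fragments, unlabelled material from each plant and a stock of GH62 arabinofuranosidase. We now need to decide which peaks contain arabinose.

Peaks will be classified from separate GH62 and GH51 digests. GH62 alone could hide the change we seek, because added arabinose may land beside a xylose already bearing arabinose or glucuronic acid. Such residues can survive prolonged treatment with excess GH62 while remaining removable by GH51.

Support for this distinction is narrow and varies between laboratories, so we will first verify it with known isolated and adjacent substitutions. The isolated standard will accompany every run as an activity control.

For each candidate fragment, we will predict cleavage from linkage, capping and neighbours. Shifts will be scored against undigested material, without inferring sugar counts from migration. Peaks responding to both enzymes will be provisionally called isolated, and those responding only to GH51 will be called crowded. Unresponsive peaks may be capped or arabinose-free and will receive a cap-removing GH3 xylosidase, with a negative result treated as inconclusive.

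Fully debranched products will be matched to linear standards. Claims about position or linkage will require tandem mass spectrometry or NMR.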